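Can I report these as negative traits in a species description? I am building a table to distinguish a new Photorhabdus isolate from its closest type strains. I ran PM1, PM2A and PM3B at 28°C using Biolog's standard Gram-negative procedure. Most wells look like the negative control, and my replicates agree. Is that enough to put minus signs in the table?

Not yet, because false negatives can replicate too. The procedure's IF-0a fluid reportedly holds back Photorhabdus growth and respiration, and inorganic nitrogen did not support the strains tested. Repeat your isolate and the type strains in M9 salts lacking ammonium, with dye. Include 0.05% Casamino Acids for PM1 and PM2A, or 20 mM mannose for PM3B. Support for this is narrow, so verify it on your species: give both fluids both supplements, match cells and dye, and look for weaker color in IF-0a.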